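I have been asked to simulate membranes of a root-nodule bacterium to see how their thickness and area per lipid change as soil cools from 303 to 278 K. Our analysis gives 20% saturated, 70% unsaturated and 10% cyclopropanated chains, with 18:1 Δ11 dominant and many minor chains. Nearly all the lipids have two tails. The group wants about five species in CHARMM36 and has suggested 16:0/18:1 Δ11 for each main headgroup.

I should count chains first. The suggested pairing makes half of them saturated, far above our fifth, and could make the cold bilayer too ordered. With at most one palmitoyl per lipid, only 40% of my lipids should carry it. The other 60% need two kinked chains, distributed to match the headgroup and cyclopropane fractions too.

Even then, I will have discarded the variety in length and kink position that helps keep the real membrane fluid. A kink nearer mid-chain disturbs packing more, so I will compensate by using oleoyl, 18:1 Δ9, in place of native Δ11. For rings I will use cy17:0 cis-9,10.

This idea comes from E. coli simulations, and results differ between labs, so I must test it for our organism. I will compare area, thickness and trans dihedral fraction with a full-composition model at several temperatures, with microsecond replicates at 278 K. Both values and slopes should agree, and a bend at the cold end would signal ordering. Any later permeability work should use the full composition.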